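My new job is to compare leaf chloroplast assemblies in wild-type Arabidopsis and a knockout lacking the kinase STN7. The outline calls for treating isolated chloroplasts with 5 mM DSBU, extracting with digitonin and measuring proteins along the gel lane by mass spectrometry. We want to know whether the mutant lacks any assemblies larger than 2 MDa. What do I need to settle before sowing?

A rushed run could suggest that neither genotype has large assemblies, when my preparation had simply emptied both lanes. Digitonin brings out less protein with each increase in prior DSBU, and at 5 mM I should expect no bands. Dodecyl maltoside does poorly at that dose too. Linking after solubilization would avoid the loss, but I want the contacts fixed in the chloroplast.

So both genotypes get 2 hours in 1 mM DSBU and 20 minutes in 1% SDS at room temperature, despite my habit of keeping SDS away from complexes. I'll use a large-pore gel, leave out Coomassie and put 0.1% SDS in the cathode buffer.

That should give more protein and cross-links at 2–9 MDa than gentler detergents. The support for this advantage is narrow, so I'll check it against digitonin on spare wild-type material, counting cross-linked peptides in the upper slices. A high position might only mean that an ordinary complex runs slowly. I'll compare the genotypes in SDS and label every mass as apparent.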